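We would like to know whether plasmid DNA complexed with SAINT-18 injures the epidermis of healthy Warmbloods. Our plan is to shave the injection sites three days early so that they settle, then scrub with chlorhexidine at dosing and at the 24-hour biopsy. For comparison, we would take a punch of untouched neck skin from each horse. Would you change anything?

Change the comparator. Against untouched skin, your complex could look ulcerogenic even if it did nothing, because shaving and scrubbing together are enough to ulcerate equine epidermis microscopically. Expect this at saline sites too, despite the settling period.

Add a contralateral saline injection and an uninjected site to each horse, with the same shave, scrubs, lidocaine and biopsy time as the DNA site. Grade them blind. Equally ulcerated treated and control sites leave epidermal safety unanswered. Call the complex ulcerogenic only if its sites are worse than these matched controls.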